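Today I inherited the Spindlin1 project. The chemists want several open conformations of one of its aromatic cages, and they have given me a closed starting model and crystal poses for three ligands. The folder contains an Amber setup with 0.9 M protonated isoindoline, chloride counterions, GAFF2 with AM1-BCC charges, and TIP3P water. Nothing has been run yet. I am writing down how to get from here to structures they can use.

What stands out is a flat aromatic probe at nearly molar concentration. Its charge looks like protection against clumping, but the Debye length here is only around 3 Å, which probably helps the rings stack. If they do, the free concentration will fall below 0.9 M and I may miss cage openings. I should budget for a correction.

1. I will run the inherited setup briefly and measure cluster sizes and the radial distribution of ring centres. Stacks that persist, with a strong peak around 3.5–6 Å, will mean aggregation. If mixing is already good, I will leave the probes alone.
2. Otherwise, I will anchor an uncharged dummy atom at the centre of each benzene ring.
3. Dummy pairs will feel U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], where ε = 0.0001 kcal/mol and Rmin = 12 Å. Amber expects half of Rmin, so I must type 6 Å. An approach to 5 Å then costs about 3.6 kcal/mol.
4. With changeLJPair in ParmEd, I will zero the dummy's interactions with every other type, so that it cannot repel water or the cage itself.
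5. I will recalculate the distribution, requiring no stacking peak and a plateau close to one.
6. I will run ten replicas of 20 ns and discard the first 10 ns of each, checking that this covers mixing. A separate acetonitrile set will provide a neutral probe, which may favour different conformations.
7. I will cluster by cage side-chain RMSD. Closed states will probably dominate, so I must go through the minor clusters using pocket volume, cross-cage distance and my own eyes.
8. Finally, I will dock the three ligands and look for poses within 2 Å RMSD of the crystal ones.

The chemists should know that the added repulsion can hide arrangements with several probes in one pocket. Its basis is also slim, resting on short simulations of one probe and force field, and it does not establish how real solutions behave.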